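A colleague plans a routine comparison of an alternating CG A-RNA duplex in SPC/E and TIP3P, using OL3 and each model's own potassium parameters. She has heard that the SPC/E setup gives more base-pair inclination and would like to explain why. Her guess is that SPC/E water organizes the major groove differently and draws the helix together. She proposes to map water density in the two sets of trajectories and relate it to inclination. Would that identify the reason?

It would not. She should indeed expect about 1–2° more inclination in the SPC/E setup, but much of that comes from the ion parameters that accompany the water. Density maps from her two setups would encourage her to assign an ion effect to hydration. Water does contribute, since TIP3P gives lower inclination even without ions, and the exact shares are not established.

At equal ion numbers, the SPC/E setup holds about a third more K⁺ in direct contact with the RNA, chiefly in the major groove and at phosphates. That extra binding may be what compacts the helix. It remains only a possible explanation, because contact counts in neutralized RNA can change twofold while inclination barely moves.

The essential revision is to exchange the ion parameters in both directions. She should simulate SPC/E with each ion set and TIP3P with each ion set, using one box size and the same ion numbers throughout. Running each for 1 μs is workable, with replicates to gauge noise. She should average inclination after removing two base pairs from each end of the analysis, and count cations within about 3.5 and 6.3 Å of the RNA to see whether binding follows the ion set.

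Let A denote SPC/E or its ions, B denote TIP3P or its ions, and I(w,p) the inclination for water w and ion set p. Her average ion effect is [I(A,A) − I(A,B) + I(B,A) − I(B,B)]/2. Her average water effect is what remains when this is subtracted from I(A,A) − I(B,B).

If inclination tracks the ion set, her explanation should credit the ions. If it tracks the water model, she can credit water. If the outcome is intermediate, or the two exchanges disagree by more than noise, she should credit both. I recommend approving the plan once the two crossed systems are added.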